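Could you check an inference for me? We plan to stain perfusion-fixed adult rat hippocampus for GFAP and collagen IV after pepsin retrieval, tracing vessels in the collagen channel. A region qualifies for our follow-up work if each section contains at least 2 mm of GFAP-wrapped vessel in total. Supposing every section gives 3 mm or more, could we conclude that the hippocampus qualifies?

You are finding vessels with a stain whose target lies beneath the wrapping you want to measure. Reagents can miss sheltered material, which then goes uncounted. In proteomics, protein clumped on beads yields fewer identifications after cool digestion than after a hot protocol, possibly because the enzyme cannot get inside.

In rat brain, the segments richest in GFAP often show little collagen IV even after pepsin, perhaps for a similar reason, so a collagen mask tends to understate coverage. To mislead you, though, those omissions would have to be able to reverse your decision. Your criterion is a minimum absolute length, and any wrapped segment you miss can only add to the 3 mm already found. Trace the vessels as planned and, given that result, conclude that the hippocampus qualifies.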